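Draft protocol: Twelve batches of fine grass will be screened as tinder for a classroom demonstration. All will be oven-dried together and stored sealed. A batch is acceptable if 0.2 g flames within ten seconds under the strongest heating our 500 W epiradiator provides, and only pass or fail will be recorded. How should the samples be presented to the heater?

Comments: Unequal moisture is the obvious concern, but the shared drying takes care of it.

Thin fuel under fierce heat may respond faster than anyone can time. That ruins a comparison when the answer lies in the differences between short intervals: grasses touching the disc can all ignite instantly, so ranking them requires a cooler position on raised mesh. Here, however, a flame at once and a flame after three seconds earn the same pass. Instant ignition may well occur, and it cannot change a verdict. Use direct contact.

1. Let the disc reach its steady temperature.
2. Drop 0.2 g onto it and start the timer.
3. Record whether it flames within ten seconds.
4. Clear the residue before the next batch.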